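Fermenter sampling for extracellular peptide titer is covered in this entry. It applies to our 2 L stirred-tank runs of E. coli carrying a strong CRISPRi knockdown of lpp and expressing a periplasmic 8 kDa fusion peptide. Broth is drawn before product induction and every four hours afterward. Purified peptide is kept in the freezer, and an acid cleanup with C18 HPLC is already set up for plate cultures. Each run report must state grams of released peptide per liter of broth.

1. Pellet the cells and keep the supernatant without acidifying, filtering or ultracentrifuging it. The peptide is probably enclosed in outer membrane vesicles, so the plate assay can miss nearly all of it.
2. Heat the supernatant in SDS sample buffer, because detergent opens vesicles.
3. Run several dilutions on a 10–20% Tricine gel. Include purified standards for calibration and the preinduction sample to expose overlapping host bands.
4. Stain with Coomassie and quantify only intact bands within the linear range, since fragments and saturation distort the estimate.
5. Divide band micrograms by microliters of original supernatant loaded to get g/L. Multiply by the liquid volume fraction, because cells occupy part of the broth.
6. Compare HPLC with the gel on early, middle and late fermenter samples. Switch only if all agree within replicate error. Good spike recovery does not count, because free standard needs no extraction.
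7. Recheck after any change in medium, scale or knockdown strength. The mechanism is inferred from one peptide and host, so we cannot predict which conditions are safe.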